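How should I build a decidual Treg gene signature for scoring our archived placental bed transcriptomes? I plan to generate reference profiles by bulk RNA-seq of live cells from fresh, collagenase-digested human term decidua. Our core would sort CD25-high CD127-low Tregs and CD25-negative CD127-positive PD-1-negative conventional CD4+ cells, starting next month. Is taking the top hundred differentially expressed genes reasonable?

**Best answer:** Change the sort first, or your signature may largely score activation. That comparator is biased towards resting cells. Collect CD25-low/intermediate cells, stopping short of the Treg gate, and ignore PD-1, as the PD-1-high FOXP3-negative population probably consists of ordinary effectors. Define Tregs as CD25-high CD26-low, because a CD127 cutoff discards genuine decidual Tregs. Save CD25/CD127 for blood. Not every lab finds the same, so before sequencing, use a fixed aliquot to see how cleanly and completely each Treg gate captures FOXP3/Helios double-positive cells. Then rank your genes.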